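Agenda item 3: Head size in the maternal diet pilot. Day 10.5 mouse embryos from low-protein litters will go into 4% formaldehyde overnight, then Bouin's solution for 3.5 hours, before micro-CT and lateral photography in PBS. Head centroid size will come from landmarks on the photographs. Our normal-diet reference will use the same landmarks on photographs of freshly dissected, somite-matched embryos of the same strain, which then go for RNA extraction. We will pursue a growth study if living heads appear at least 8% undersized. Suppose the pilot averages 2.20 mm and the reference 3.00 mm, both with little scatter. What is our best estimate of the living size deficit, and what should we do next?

I get an apparent deficit of 0.80 mm in 3.00, or about 27%, so I need to trace what happened to each head before it was photographed. Strain, somite stage and landmarks match. But only the low-protein embryos spend a night in formaldehyde and then hours in Bouin's, which means diet and processing are completely confounded.

Could processing account for that much? A day 10.5 head is watery mesenchyme and thin neuroepithelium around fluid-filled vesicles, with no skeleton to hold its dimensions. I expect substantial contraction from this sequence, particularly with the acidic picrate step, and returning fixed tissue to PBS won't restore it. Linear shrinkage of 20 to 30% seems plausible for such delicate material, although that is my judgement and not a calibration, and results differ between laboratories. Centroid size scales linearly, so it takes that loss directly.

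At 20% shrinkage, the living heads would have measured 2.75 mm, about 8% undersized. At 25% they would have been 2.93 mm, only 2% undersized, and at 27% the deficit disappears. Milder shrinkage of 15% would leave about 14%. My uncertainty therefore spans the decision threshold, with the middle falling below it.

The small scatter doesn't reassure me, because uniform processing can shrink heads uniformly. Tilt and landmark placement should contribute much smaller errors, and somite matching largely removes developmental delay. Micro-CT only measures the same fixed tissue again. Nor can I fix the reference embryos afterwards, since they are going for RNA. However, photographing the low-protein embryos at dissection takes minutes and leaves both downstream uses intact.

My best estimate is a living deficit near zero, a few percent at face value, with low confidence: fixation could explain the whole gap, though 8% isn't excluded. We shouldn't launch the growth study on these numbers. Next, photograph somite-matched low-protein embryos fresh, before fixation, exactly like the reference, and apply the 8% rule to that comparison using litter means.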